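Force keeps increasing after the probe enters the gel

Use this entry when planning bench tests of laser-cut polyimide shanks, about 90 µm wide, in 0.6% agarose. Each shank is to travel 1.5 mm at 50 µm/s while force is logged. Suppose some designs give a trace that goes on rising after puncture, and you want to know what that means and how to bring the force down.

Look first at tip angle and thickness. Under these conditions, sharp, thin tips cut straight cracks and the force stays nearly level. Flat ends open conical cracks, reach about ten times the force, and penetrate much less than the stage travels. Blaming an ever longer buried shaft fails, because the probes with more force have less shaft buried. Compression of gel ahead of the tip is the likely reason, but pressure-dependent friction or adhesion may also take much of the load.

Select a 15–45° tip at 25.4 µm thickness, or a 20° tip at 12.7–50.8 µm. Stay away from 60° at 25.4 µm and 20° at 76.2 µm, as both give either type of crack. Allow for easier buckling in thinner shanks.

Results are not uniform across laboratories, so work through these steps on your own setup.

1. Log several insertions and withdrawals at the working depth and speed, using fresh gel each time.
2. Film the same procedure with DiI dye, made up at 2 mg/mL in ethanol. It stains cracks within seconds.
3. Compare the forces with and without dye, and rely on the images only if they match.
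4. Sharpen or thin tips that make cones, and retain those that cut straight. The shape guides this choice but does not show what is carrying the load.
5. Examine the withdrawal traces. Sustained tension means friction or adhesion, because compressed gel in front would expel the probe. Slight tension leaves friction during insertion an open question.
6. If the pull is substantial, or force rises without cones, try lubrication. Image again, in case the lubricant changes the crack.

For greater depths, other materials or brain, where the pattern is not established, run these checks afresh. For the present tests, adopt the sharp, thin design that cuts straight without buckling.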